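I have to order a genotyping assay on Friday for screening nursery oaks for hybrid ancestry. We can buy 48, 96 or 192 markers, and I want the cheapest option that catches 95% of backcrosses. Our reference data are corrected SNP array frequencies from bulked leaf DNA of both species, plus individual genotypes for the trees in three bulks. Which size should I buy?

The natural move is to simulate each size from those frequencies, but bulks can exaggerate species differences, so you could buy too few markers.

For each panel, measure how far bulk Fst exceeds individual Fst in your twice-typed trees, using one comparator. Substitute 0.025 for 0 and 0.975 for 1. In both species, redraw each frequency f from Beta(200f, 200(1 − f)) until it lands nearer the other species. Reduce 200 if Fst falls by less than the excess. Buy the smallest panel still reaching 95%, and verify it on known backcrosses, since this safeguard has only simulation support.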